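## Too much actin suppresses rings

In gliding assays where a fast plant myosin drives actin along curved paths, loading extra actin makes rotating rings later and rarer. At about 15 filaments/µm², expect stable rings in about 10 minutes. At roughly three times that density, expect fewer rings after 20 minutes or so. At five times, streams dominate, with scattered rings after roughly half an hour. An overloaded chamber can make a capable motor look unable to form rings, so start near 15 filaments/µm².

The likely reason is that high density stabilises streams aligned by perfusion, although crowding alone could be responsible. Moderate loading helps either way.

## Setting up

First, with dilute actin, raise myosin loading until single-filament curvature levels off, at around 0.54 µM in a 0.24 mm deep chamber, depending on the preparation. Higher myosin loading gives smaller rings.

Load 2.4 µM filamentous actin containing a trace of labelled filaments. Surface density is the labelled count divided by both the area and the labelled fraction. Omit methylcellulose, which destabilises rings at 0.5% or more.

Bind the actin without ATP, wash with ATP-free buffer, and then add ATP. This procedure works, but is not shown to be better for making rings. With very dense actin, expect one-way streams and occasional late rings this way, and two-way streams for about half an hour if you add actin with ATP and skip the wash. That is not a like-for-like comparison: prebinding or washing could change the streams, and longer observation alone could explain the rings.

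Record for 15–20 minutes from ATP addition, limiting illumination to avoid bleaching. Rings begin within a couple of minutes, but some early ones dissolve. Mature rings stay in place and rotate in the direction that single filaments curve.

## How far this holds

These figures apply to the Chara corallina myosin XI motor domain with skeletal muscle actin, and the exact optimum may lie below 15 filaments/µm². Adding actin is still right when filaments are too sparse to interact, or when you want streams.

If you use another motor or filament length, load 1, 2.4 and 7 µM actin with one myosin preparation and identical perfusion, measure density, and count rings in several fields at 10, 25 and 45 minutes (90 or more for slow motors). Move towards the loading that gives more rings, and recheck single-filament curvature if none form.

## What to do by default

Load 2.4 µM actin to reach about 15 filaments/µm², bind, wash, add ATP, and score rings after 10 minutes. Treat persistent streams as a reason to lower the density.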